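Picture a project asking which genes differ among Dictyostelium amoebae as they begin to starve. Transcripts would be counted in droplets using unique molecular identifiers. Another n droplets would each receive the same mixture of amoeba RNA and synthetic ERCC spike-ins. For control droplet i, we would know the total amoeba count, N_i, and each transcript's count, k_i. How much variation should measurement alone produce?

Raw variances would mistake unequal droplet totals for extra noise. Under Poisson sampling, k_i has mean and variance N_iM, with M estimated by Σk_i/ΣN_i. Hence k_i/N_i has variance M/N_i, and V = ΣN_i(k_i/N_i − M)²/(n − 1) averages M.

In some RNA-solution droplet controls, genes nearly obey this while ERCCs exceed it, so ERCC baselines overstate noise. Because labs' results conflict, compare both here at matched counts. If amoeba genes clearly exceed M, fit their own trend. Otherwise use V = M, excluding ERCCs if they run high.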